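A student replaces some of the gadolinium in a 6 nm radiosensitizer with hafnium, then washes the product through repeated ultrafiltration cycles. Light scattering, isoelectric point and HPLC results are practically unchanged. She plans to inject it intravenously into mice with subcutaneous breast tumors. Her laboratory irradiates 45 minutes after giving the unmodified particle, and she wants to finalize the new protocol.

Question 1. Which measurement must she make before fixing the time?

She needs a fresh biodistribution of both particles at treatment dose in her model. Using at least three mice per particle and time, she should sample at 45 minutes, 1, 4 and 24 hours, and 7 days, quantifying both metals in blood, tumor, kidney, liver, spleen and tissues the beam crosses.

Question 2. Why are her unchanged results insufficient?

Washing may remove small particles and slow renal filtration without visibly altering those results. She should check size by Taylor dispersion with ICP-MS, fitting summed Gaussians to exclude fragments. Diffusivity is D = r²t/(24σ²) and diameter is kT/(3πηD), for capillary radius r, mean elution time t, temporal variance σ², thermal energy kT and viscosity η. The size explanation is unproven, so the animal data decide.

Question 3. Should she irradiate when tumor uptake peaks?

She should do so only if blood and adjacent tissue levels have already fallen. Otherwise she risks sensitizing healthy tissue, and should choose a later time when they are low and the tumor still holds plenty.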